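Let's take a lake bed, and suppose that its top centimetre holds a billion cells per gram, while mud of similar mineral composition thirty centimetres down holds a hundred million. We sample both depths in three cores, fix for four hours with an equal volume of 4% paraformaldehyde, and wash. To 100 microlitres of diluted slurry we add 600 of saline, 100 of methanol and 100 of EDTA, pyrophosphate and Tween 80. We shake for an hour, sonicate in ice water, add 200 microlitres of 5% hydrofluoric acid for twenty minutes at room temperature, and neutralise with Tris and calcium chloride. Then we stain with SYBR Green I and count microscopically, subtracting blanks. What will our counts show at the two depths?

I'll follow the cells from the mud to the microscope. Four hours in 2% paraformaldehyde toughens them, and washing should lose only a modest share if they are pelleted properly. Methanol, chelators, detergent, shaking and cold sonication then loosen them from the grains. Some will stay attached, but I see no subsequent step that discards the sediment, so those cells travel onward and can be uncovered as the acid attacks the minerals.

Could the acid destroy them too? I have 200 microlitres of 5% acid in 1,100 altogether, or about 0.9%, for twenty minutes. That attacks fine silicates and reduces their background fluorescence, but is a fairly mild exposure for fixed cells and their DNA. Tris then restores a pH suitable for SYBR Green. To erase the depth difference, the treatment would have to leave surface cells ten times less countable than deep ones, which I find implausible.

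Next I wonder where the fluoride goes. Calcium precipitates it as calcium fluoride, which could carry cells down or cover them on an overloaded filter. I would therefore take a well-mixed aliquot and keep the deposit thin, without clearing the suspension first. Both depths receive the same reagents and have similar minerals, so this loss should be similar in proportion. Deep cells may be smaller and easier to miss among the particles, but that would probably widen the contrast only modestly. The blanks account for cells and fluorescent specks introduced with the reagents.

I expect the counts to show the roughly tenfold decline in all three cores. After correction for dilution, they should be on the order of a billion cells per gram at the top and a hundred million at thirty centimetres, with both probably somewhat below the true values because of ordinary handling and detection losses.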